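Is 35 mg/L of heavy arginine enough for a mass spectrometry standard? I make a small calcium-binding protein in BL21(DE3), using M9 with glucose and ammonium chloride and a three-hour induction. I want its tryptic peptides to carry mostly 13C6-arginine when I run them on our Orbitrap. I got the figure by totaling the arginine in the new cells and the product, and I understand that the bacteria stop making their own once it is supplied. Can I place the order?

**Best answer:** Order enough for 100–120 mg/L of free arginine, or 80 at minimum. Despite feedback inhibition, a biomass budget underestimates what ordinary E. coli needs, even with glucose and ammonium present. Incorporation follows an S-shaped curve, remaining low up to about 40 mg/L and passing 85% at 80–120 mg/L. This happens in the cells, so your choice of instrument changes nothing. If money is tight, grow less culture at full concentration. Labs report mixed results, so digest a small pilot batch and compare heavy and light peptide areas first.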